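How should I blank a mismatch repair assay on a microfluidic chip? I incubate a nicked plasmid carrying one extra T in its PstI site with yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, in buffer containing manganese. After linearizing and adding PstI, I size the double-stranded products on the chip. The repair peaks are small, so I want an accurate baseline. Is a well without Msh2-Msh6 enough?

No. Make your blank by leaving out only the polymerase. PstI can nick the strand lacking the extra T, so a nearby Mlh1-Pms1 nick opposite it gives your "repair" peaks without any synthesis. Msh2-Msh6 recruits that endonuclease and must stay in the blank.

For each well, calculate 100 × fragment mass / (fragment mass + full-length linear mass). Subtract the blank to estimate repair, and report both raw numbers.

Don't subtract the well lacking Msh2-Msh6, where increased strand displacement by polymerase δ can exaggerate background. Test mispair dependence with binding-defective Msh2-Msh6(F337A), which still restrains displacement.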